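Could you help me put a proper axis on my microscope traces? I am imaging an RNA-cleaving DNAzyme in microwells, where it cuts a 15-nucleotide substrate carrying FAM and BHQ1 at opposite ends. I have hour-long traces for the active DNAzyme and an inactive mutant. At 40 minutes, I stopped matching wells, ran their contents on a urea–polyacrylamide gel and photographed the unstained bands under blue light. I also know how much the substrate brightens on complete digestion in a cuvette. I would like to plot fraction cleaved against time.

Anchor the traces to the gel, but give the gel its own brightness calibration. BHQ1 can lose most of its quenching during denaturing electrophoresis, leaving intact substrate more than half as bright as product. Your cuvette ratio could therefore make cleavage look far too low. Chemical modification of the quencher is the probable cause, though the evidence is limited and your substrate needs its own measurement.

1. Run equal moles of intact and fully cleaved substrate beside your 40-minute samples, including the mutant and a DNAzyme-free control. Photograph the gel before staining.
2. Subtract background, then divide the cleaved standard's intensity by the intact standard's to obtain f.
3. From each sample's product intensity P and substrate intensity S, calculate the fraction cleaved as P/(P + f × S). Confirm that the denominator agrees across equally loaded lanes.
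4. Subtract the mutant's microscope trace from the active trace.
5. Divide this difference by its 40-minute value and multiply by the gel-derived fraction. This avoids assuming that the reaction reached completion.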